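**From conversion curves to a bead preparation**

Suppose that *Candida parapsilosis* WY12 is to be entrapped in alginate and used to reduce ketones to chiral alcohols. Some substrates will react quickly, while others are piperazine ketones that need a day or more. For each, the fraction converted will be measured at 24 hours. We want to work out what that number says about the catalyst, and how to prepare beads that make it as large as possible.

1. Conversion is X(t) = 1 − S(t)/S₀, where S is the remaining ketone. As a simple model, let it approach a plateau P at an effective rate k, so that X(t) = P[1 − exp(−kt)].

2. For two preparations sharing a plateau, subtraction gives X₂ − X₁ = P[exp(−k₁t) − exp(−k₂t)].

3. With an easy ketone, both exponentials vanish within hours. The endpoints agree even when the rates differ, so an easy screen gives no reason to question customary calcium beads.

4. With a slow ketone, the exponentials remain appreciable at 24 hours, and a better preparation shows up as more product.

5. The algebra cannot say which preparation is better, so we add a known fact. For WY12 on a narrow set of slow piperazine ketones, fresh zinc alginate exceeds calcium alginate by roughly 10–30 percentage points in a day, despite a long soak in zinc chloride. Zinc might assist a reductase or ease the ketone's passage through cells or gel, but neither idea has been tested.

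6. Reuse lowers k, and does so faster for zinc. Calcium therefore suits long reuse on ketones it converts well. It also suits easy ketones and sites with tight zinc discharge limits. Zinc suits a single run on a slow piperazine ketone.

7. To prepare for that run, stir 0.8 g sodium alginate in 40 mL water for an hour at 50 °C. Once it is cool, add 4.0 g lyophilized cells in 20 mL water and stir for a second hour.

8. Form 1.5–2.0 mm beads in chilled 2% w/v zinc chloride. After 12 hours of curing, wash them in three 100 mL portions of 50 mM Tris, pH 7.5.

9. Load the fresh zinc beads at 300 mg wet weight per mL into 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol, and shake for 24 hours at 30 °C.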